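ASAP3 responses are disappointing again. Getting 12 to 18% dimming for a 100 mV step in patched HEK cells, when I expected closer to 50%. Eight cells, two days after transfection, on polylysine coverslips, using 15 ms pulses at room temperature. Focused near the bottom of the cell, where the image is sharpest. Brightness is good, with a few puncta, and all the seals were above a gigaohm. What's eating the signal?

Most likely, fluorescence that doesn't respond to voltage is diluting the signal. A region drawn over the bottom of the cell also collects light from ASAP3 in the ER and puncta, plus background from the coverslip and medium. Good brightness can be misleading, since strong expressers often retain more protein inside. If two thirds of the baseline is unresponsive, a true 50% becomes about 17%.

The short pulses probably cost a little more. ASAP3 has a fast component of a few milliseconds at room temperature and a slower one of tens of milliseconds, so 15 ms misses the plateau. That alone shouldn't cause a threefold loss, but averaging over the whole pulse or using exposures that straddle its edges could bring you close. Check the voltages too, because the roughly 50% figure is for a step from −70 to +30 mV.

Start with the eight cells you already have. Subtract a nearby cell-free background, which also removes the camera offset, mask the puncta, and use only the last frame fully inside the pulse. Then map the fractional change pixel by pixel. A strong edge around a bright, unresponsive interior points to dilution.

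Next session, choose moderately dim cells with a clean ring, focus at the equator, and measure a thin band of membrane, exciting at 470 to 490 nm. Step from −70 to +30 mV for both 15 and 500 ms, with exposures of 5 ms or less and a couple of seconds between sweeps. Repeat at the bottom of the same cell. Improvement with focus implicates background, while improvement with duration implicates kinetics or sampling. Check access resistance as well, aiming below about 15 MΩ, since a gigaseal doesn't guarantee a good break-in.

If long steps at a clean rim still give under 30%, transfect with a third as much DNA and record at 24 hours. Should that fail, sequence the plasmid and try a fresh preparation.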